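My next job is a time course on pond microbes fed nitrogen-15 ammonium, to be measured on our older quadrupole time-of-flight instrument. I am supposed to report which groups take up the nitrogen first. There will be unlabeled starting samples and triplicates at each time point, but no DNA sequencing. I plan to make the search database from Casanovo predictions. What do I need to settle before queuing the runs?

I need to choose which predictions get to compete. In mock communities with carbon-13 E. coli, generous databases let same-mass variants take reference peptides' spectra, despite false discovery control. Filtering above 0.99 before searching yields roughly a tenth more labeled reference matches than 0.95.

That benefit is unproven for my pond and instrument. I'll run one triplicate through separate searches at both cutoffs, with a 1% spectrum-level false discovery rate, and count labeled peptides matching known proteins in at least two samples. I'll stay with 0.99 unless losses outnumber gains.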